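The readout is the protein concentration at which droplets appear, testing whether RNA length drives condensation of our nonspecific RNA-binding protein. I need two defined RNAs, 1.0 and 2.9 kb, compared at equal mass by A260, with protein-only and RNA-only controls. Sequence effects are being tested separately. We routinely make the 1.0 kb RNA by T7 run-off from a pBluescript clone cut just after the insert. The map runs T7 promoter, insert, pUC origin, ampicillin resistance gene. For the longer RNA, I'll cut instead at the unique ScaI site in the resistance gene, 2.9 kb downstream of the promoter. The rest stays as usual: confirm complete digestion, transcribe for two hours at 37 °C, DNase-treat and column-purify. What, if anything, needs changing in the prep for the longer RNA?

Let's start with the cut. ScaI leaves blunt ends, so you avoid the 3′ overhangs that encourage T7 to transcribe the wrong strand. The site is unique and you're confirming digestion, which covers overlong products from uncut circles. And 2.9 kb is comfortably within T7's reach in two hours. Equal mass gives you about equal nucleotide concentrations, which is the comparison you want, and you're handling sequence effects separately.

But the extra 1.9 kb is vector that the polymerase never had to cross before, and it includes a working replication origin. That origin encodes two RNAs of its own: the primer, RNA II, and its small antisense regulator, RNA I. RNA I ends at an intrinsic terminator, a hairpin followed by a run of Us. So which way are we crossing it? In pBluescript, RNA II runs in the same direction as the resistance gene, away from that gene and towards your insert. You're coming from the insert side, so you're travelling in the RNA I direction and meet its terminator in the working orientation.

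Would T7 care? It can stop at bacterial terminators of this kind, usually partially. I can't tell you the fraction in your conditions, but there's a real risk of getting full-length RNA mixed with a product ending within the origin, at roughly 2 kb. Your experience with the 1.0 kb RNA doesn't help, because that template ends before the origin.

Would anything downstream catch it? The digest check only looks at DNA, DNase leaves both RNAs, and the column retains both. A260 then counts them together, so the yield could look perfectly normal. Neither the protein-only nor the RNA-only control would reveal it. You'd be assigning a droplet threshold to 2.9 kb RNA when some of the mass was shorter, and length is the very thing you're testing.

You could gel-purify the full-length band, but recovery at that size is often poor, and gel carryover could affect condensation. For a reagent you'll need repeatedly, I'd change the template. Clone a 2.9 kb insert free of terminator-like sequences behind T7 and cut just after it, so transcription never enters the origin. Keep the rest of the prep, and confirm a single full-length band on a denaturing gel before matching masses.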